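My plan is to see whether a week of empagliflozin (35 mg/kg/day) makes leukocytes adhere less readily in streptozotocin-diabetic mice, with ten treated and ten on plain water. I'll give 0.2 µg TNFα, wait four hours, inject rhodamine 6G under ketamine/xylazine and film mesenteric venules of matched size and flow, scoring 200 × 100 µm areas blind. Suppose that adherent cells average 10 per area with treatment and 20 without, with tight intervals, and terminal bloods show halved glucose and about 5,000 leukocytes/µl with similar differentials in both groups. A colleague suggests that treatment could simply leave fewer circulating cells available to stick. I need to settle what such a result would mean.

Let's start with supply. If adhesion scales roughly with the number of cells passing, we would need about half as many circulating leukocytes in treated mice to get 10 instead of 20. We have about 5,000/µl in both groups, with similar differentials, so a shortage of neutrophils isn't hiding within the total. Those bloods come from the same TNFα-stimulated state that we filmed, and matched vessel size and flow make delivery comparable. Empagliflozin can cause fluid loss and concentrate the blood, but the vessel wall encounters the concentration we measured. Our colleague's mechanism is reasonable, but its prediction fails here.

Next, let's ask whether we see the cells equally well. Rhodamine 6G accumulates in mitochondria, so a metabolic treatment might alter brightness, and under illumination the dye can promote adhesion. To lose half our count, though, we would need half the treated cells to drop below detection, which is unlikely for such a bright label. It also stains platelets, but these are much smaller. With the same dose and exposure, we have little reason to expect a twofold artefact.

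Then we have the anaesthetic. Xylazine suppresses insulin release and raises glucose, so our terminal values may differ from waking ones. Both groups receive it, however, the glucose separation survives, and its brief action follows a week of treatment and four hours of TNFα. Anaesthesia and exposing the mesentery may shift both counts, but with flow matched they are unlikely to create the gap.

So we can read this as empagliflozin roughly halving TNFα-induced leukocyte adhesion in the mesenteric venules of diabetic mice, and fewer circulating cells does not explain it. The cells stick less readily in these vessels. Whether the change lies in the leukocytes or the endothelium, and whether glucose lowering mediates it, are separate questions.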